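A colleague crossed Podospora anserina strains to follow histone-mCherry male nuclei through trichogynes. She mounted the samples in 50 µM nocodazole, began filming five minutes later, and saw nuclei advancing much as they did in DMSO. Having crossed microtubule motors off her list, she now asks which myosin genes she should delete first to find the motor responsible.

A myosin shortlist drawn up now could exclude the real motor, because her cells probably still contained microtubules. She used a budding yeast dose. In Podospora, bundles survive even 175 µM, and immediate depolymerization takes about 350 µM. Any surviving bundle could carry a nucleus.

Before deleting anything, she should do the following.

1. Make a 33 mM stock (10 mg/mL) in DMSO. Adding 10.5 µL per mL of final medium gives 350 µM with about 1.1% DMSO, which controls must match.
2. Mount tubulin-GFP trichogynes in a roughly twofold series from 30 to 350 µM, and choose the lowest dose that clears bundles within her five minutes.
3. Repeat the cross at that dose, filming tubulin and nuclei together.
4. If nuclei stop, look for recovery after washout, since toxicity could also stop them. Test actin separately with latrunculin B.

Evidence for these doses is thin and other labs' results are mixed, so her own tubulin images must decide. Myosins become the leading candidates if migration survives bundle loss and requires actin.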